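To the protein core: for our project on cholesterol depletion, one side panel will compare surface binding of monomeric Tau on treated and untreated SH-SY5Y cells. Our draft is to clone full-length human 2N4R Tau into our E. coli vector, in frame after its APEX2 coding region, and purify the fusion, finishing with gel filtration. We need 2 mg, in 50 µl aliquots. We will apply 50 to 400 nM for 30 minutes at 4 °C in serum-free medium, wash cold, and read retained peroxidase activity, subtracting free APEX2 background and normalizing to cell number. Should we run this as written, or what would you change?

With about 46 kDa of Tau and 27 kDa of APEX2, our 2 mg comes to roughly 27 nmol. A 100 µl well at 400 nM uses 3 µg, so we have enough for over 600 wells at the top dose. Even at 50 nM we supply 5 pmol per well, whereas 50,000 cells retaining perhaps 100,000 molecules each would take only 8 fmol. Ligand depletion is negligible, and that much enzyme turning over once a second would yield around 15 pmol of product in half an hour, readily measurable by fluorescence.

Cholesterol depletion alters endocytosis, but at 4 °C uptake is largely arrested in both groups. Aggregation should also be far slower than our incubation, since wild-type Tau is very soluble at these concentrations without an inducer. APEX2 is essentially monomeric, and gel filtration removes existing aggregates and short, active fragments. All of this assumes that the fusion binds as Tau does. Our 100,000 molecules per cell was only an illustration, and if the enzyme obstructs binding, the real number could be near zero however clean the protein is. The vector places APEX2 on Tau's N-terminus, so do we know that end is dispensable? We know only that it lies far along the chain from the heparin-binding repeats.

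That distance looks reassuring, and no calculation would warn us otherwise. The warning comes from a limited set of experimental results: Tau with APEX2 on its N-terminus tends to show little or no binding to SH-SY5Y cells, while Tau with the enzyme on its C-terminus binds well. A masked N-terminal binding region is the suspected reason, without direct proof. We have no grounds to count on a linker or a higher dose as a rescue.

We should move APEX2 to Tau's C-terminus, since the draft risks two flat curves. Our one precaution is a pilot dose series against free APEX2 on untreated cells, to see net binding rise before we commit to 2 mg.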